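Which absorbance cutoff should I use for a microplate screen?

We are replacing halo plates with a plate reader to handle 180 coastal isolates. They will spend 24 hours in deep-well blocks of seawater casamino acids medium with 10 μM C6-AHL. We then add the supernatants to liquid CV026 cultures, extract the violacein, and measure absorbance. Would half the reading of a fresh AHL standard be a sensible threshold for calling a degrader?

No cutoff will work if sterile medium also reads as positive. Seawater casamino acids medium can abolish the CV026 response on its own, and a plate reader depends on that response just as a halo does. A fresh standard would hide the problem.

After growing the isolates without AHL, centrifuge 0.5 mL per well, aspirate all the medium, and wash with phosphate-buffered saline (PBS). Resuspend in 0.5 mL of PBS plus 10 μM C6-AHL and shake at 30°C for up to 24 hours. Put cell-free PBS wells with and without AHL in every block. Confirm a final pH below 7.5, spin, and pass equal supernatant volumes to the reporter.

Run those controls alone first to prove that incubated AHL gives strong color in your format. Then set the threshold beyond their replicate scatter. You could retain your medium only if it passes the same test.

Follow up low readings with heat-killed cells and LC-MS. Bear in mind that strains needing high salt or relying on already secreted enzymes may be missed.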